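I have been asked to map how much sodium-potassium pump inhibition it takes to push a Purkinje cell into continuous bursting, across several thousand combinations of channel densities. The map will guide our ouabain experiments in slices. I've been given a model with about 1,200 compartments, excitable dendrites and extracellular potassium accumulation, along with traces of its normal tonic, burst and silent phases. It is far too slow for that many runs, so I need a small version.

The threshold I report depends on how far from bursting the untreated cell sits. If I simply collapse the tree, I shorten it, and the model may lose its tonic phase with the pumps fully working. Probably the nearby soma overwhelms the potassium current that holds dendritic spikes back. My map would then reflect my geometry. Piling on dendritic load would leave the distance just as short.

I'll preserve the soma and form three consecutive dendritic cylinders, each with radius √(Σrᵢ²) and length Σ(lᵢrᵢ)/Σrᵢ over the branches it replaces. Between them and the soma goes a coupler with the dendrites' active and passive properties, starting at 400 µm long and 3 µm wide. The coupler and its dendritic neighbor get smooth-dendrite capacitance, and the outer two get the spiny value.

Next I need C, the full dendritic area divided by the reduced dendritic area. It multiplies dendritic capacitance, calcium shell depth, and the densities of channels, pumps and exchangers.

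Most of my time belongs to the coupler. Its proper dimensions depend on axial resistivity, so I'll tune them at ours, refreshing C, until all three phases appear. Bursting from the outset means I should add length. Missing bursts are ambiguous, so I would try both shorter and longer.

Then I'll fit tonic duration through potassium accumulation. Multiplying its rate coefficient by C would cut the tonic phase short. I'll divide by C instead, and be ready to go up to about a third lower.

Before mapping, I'll overlay somatic and dendritic voltages from both models, looking for no calcium spikes during tonic firing and one in each burst. Progressive pump block should take both through continuous bursting into depolarization block.

This recipe has only qualitative support from one model, so I'll confirm several thresholds in the full cell. If anyone later wants synaptic input, that will need its own check, because the coupler is not anatomical.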